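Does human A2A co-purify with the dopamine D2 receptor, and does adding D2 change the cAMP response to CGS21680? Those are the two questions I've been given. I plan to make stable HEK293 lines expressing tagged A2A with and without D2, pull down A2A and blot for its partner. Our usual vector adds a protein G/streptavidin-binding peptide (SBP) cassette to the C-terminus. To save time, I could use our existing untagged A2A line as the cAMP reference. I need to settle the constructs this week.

A quick version of this experiment could blame D2 for something the tag does. If my co-expressing cells needed much more agonist than the untagged reference, I'd be tempted to call it inhibition between receptors. But in stable HEK293 lines, A2A with that C-terminal cassette already needs some 20 to 30 times more CGS21680 for a half-maximal cAMP response than A2A with the cassette at the front, with no D2 added.

Routine validation wouldn't save me. The tail-tagged receptor binds antagonist tightly, which doesn't test G protein coupling, and it climbs to a comparable maximum when agonist is saturating. The cassette probably interferes with Gs coupling, though lower receptor levels in such lines may explain part of the gap. Either way, I should start from a receptor that responds potently.

First, I'll leave the usual vector aside and build an N-terminal fusion, with two protein G domains, then a TEV protease site, then SBP, then the whole of A2A. It needs no added signal peptide. An N-terminal FLAG/twin Strep tag would also serve, but I already have the larger cassette.

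Second, I'll use that same construct in the lines with and without D2, so that the tag is constant across my main comparison.

Third, I'll measure surface A2A and pick clones with similar amounts, including an untagged one. Otherwise a difference in receptor number could pass for an effect of D2.

Fourth, I'll run complete CGS21680 curves on all of them side by side. Comparing tagged A2A alone with untagged A2A gives me my baseline check. Comparing the tagged lines with and without D2 answers the signalling question, and I'll count a shift only if it exceeds the variation between repeats and clones.

Fifth, I'll scale up generously for the two-step purification, since recovery is low, and blot the eluate for D2.

This week's cloning will put the cassette on A2A's N-terminus.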